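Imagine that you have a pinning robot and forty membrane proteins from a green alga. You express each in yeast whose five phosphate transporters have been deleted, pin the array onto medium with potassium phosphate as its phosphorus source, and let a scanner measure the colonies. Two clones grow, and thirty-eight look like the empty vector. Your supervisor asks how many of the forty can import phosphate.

Pin the array again, with and without 1 mM glycerol-3-phosphate, before you call any clone inactive. Use that supplement in the precultures too. Why? On inorganic phosphate alone, a colony appears only if your protein can feed the entire cell. The organic source keeps the mutant growing, so a modest contribution has a chance to show. Your empty vector will now grow as well, so look for colonies that beat it on the same plate. Include plates without inorganic phosphate, because an equal lead there is no evidence of phosphate transport.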